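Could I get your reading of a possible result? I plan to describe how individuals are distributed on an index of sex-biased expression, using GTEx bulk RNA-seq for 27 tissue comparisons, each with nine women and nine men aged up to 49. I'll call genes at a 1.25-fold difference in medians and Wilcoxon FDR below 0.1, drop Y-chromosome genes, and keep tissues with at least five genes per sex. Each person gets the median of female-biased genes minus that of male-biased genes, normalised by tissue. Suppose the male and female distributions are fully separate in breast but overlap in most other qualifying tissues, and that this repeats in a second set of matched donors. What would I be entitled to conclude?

An expression index is easiest to interpret in uniform material, such as comparable organs from laboratory animals, where differences mostly reflect regulation. GTEx samples vary in cell composition and postmortem history. Female breast generally contains much more glandular epithelium than male breast, which could account for most of the separation. That is still a real tissue difference, although it does not establish different regulation within a cell type. Elsewhere, sampling variation may widen the distributions, so their spread cannot all be assigned to stable individual biology.

Selecting genes and scoring people in the same small sample also exaggerates separation, especially if false discovery correction follows the fold filter. However, this works against finding overlap, and it is unlikely to explain a repeated breast result with such a clear anatomical basis. Applying the first gene lists unchanged to the second donors gives the cleanest confirmation.

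The descriptive conclusion is justified: on this index, women and men in this age range separate in bulk breast tissue and overlap in most other qualifying tissues. Overlap is compatible with real average differences, and it does not mean that sex is unclassifiable, since Y genes are excluded and medians mute markers such as XIST. Complete separation applies to the sampled donors, and excluded tissues remain unassessed.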